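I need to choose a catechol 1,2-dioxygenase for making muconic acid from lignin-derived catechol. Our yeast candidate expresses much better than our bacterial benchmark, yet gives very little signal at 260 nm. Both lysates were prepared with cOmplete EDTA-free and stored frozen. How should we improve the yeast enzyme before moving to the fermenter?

Supplementing iron is the usual first move, but it leaves two handling problems untouched. Your cocktail can almost eliminate this activity, and so can freezing. That knowledge comes from only one yeast enzyme, so check yours before engineering it.

Harvest new cells, lyse equal portions with and without cocktail, and measure immediately, subtracting the empty-vector rate. Then expose some untreated lysate to your original cocktail dose for the same time. If activity appears without cocktail and collapses with it, the enzyme already works. Choose between your candidates using fresh, cocktail-free rates.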